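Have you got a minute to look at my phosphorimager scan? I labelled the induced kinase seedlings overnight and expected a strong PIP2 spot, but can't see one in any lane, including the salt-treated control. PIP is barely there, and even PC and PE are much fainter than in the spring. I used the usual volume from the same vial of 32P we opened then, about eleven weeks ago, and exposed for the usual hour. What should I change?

Order fresh 32P, because yours has almost certainly just decayed. The half-life is 14.3 days, so after eleven weeks you have about 2.4% of the activity, roughly fortyfold less than in spring. That explains the faint PC and PE, and PIP2, being such a minor lipid, would disappear first, even with salt. This scan says nothing yet about your kinase.

You may still rescue this plate. Put it on a freshly erased screen for three days, since about 42 hours would match your old one-hour exposure. Wrap it well and keep the cassette away from other sources, as background builds up too. If PIP2 appears clearly above background in the salt lane, the other lanes are worth quantifying. Express it as a fraction of total phospholipid signal in each lane.

For the repeat, dose by activity, calculated from the vial's reference date. Around 5 to 10 µCi of carrier-free orthophosphate per sample of two or three seedlings, in about 200 µl of phosphate-free buffer, is usual overnight. I wouldn't compensate with forty times the volume of old stock, especially if it's supplied in acid. Include uninduced seedlings and wild type with inducer, and keep the salt control, at about 250 mM NaCl for 15 to 30 minutes. Save a few induced seedlings to confirm kinase expression.

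If fresh label restores PC and PE but the salt control still lacks PIP2, check that the extraction is properly acidified and, if your method calls for it, that the plates are oxalate-treated, since PIP2 is easily lost or streaked. If the salt control works but the induced samples show no rise, look at the induction.

It helps to have the seedlings ready for the day the isotope arrives and to group experiments within the following month. Tape a decay chart to the storage pot, too: you'll need twice the volume at two weeks and four times at four.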